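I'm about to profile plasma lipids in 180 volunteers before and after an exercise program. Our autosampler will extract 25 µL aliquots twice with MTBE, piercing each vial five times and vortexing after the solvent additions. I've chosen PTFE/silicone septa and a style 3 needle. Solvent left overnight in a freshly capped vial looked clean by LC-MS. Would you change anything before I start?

Yes, switch to plain PTFE discs without backing. Your blank tested an intact septum. Repeated punctures will crack that facing, and swirling MTBE will strip polysiloxanes from the silicone, potentially suppressing lipid ions. Expect around a hundredfold less with discs.

Your blunt needle can core them, so fit a conical side-port one (style 5). They won't reseal, so add labeled standards beforehand, chill waiting vials to about 4°C, and extract promptly.

Gains vary between setups. Repeat your blank with both closures and every puncture and vortex, comparing the series spaced 74.019 Da apart.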